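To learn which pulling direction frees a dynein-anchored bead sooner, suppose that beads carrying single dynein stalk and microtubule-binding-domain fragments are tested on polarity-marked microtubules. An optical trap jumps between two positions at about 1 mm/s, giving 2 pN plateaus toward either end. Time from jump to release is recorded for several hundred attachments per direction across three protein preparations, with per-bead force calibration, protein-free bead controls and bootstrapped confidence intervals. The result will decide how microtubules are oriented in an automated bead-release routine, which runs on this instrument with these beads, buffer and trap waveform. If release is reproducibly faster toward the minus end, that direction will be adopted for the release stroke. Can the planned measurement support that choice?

The first thing I'd wonder about is whether the bead lets go before the force has arrived. If we take an illustrative stiffness of 0.05 pN per nanometre, 2 pN needs a 40 nm offset, so with some tether slack the trap might travel 100 to 200 nm. At 1 mm/s, that takes 0.1 to 0.2 ms, and a micron-sized bead in water would relax on a similar timescale. Any attachment lasting several milliseconds therefore spends nearly all its time on the plateau. Very fast releases could happen during the rise, which would matter if you wanted an off-rate at exactly 2 pN. But you're timing from jump to release, and the routine uses the same waveform, so those events belong in the answer.

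Then there's geometry. A short stalk on a much larger bead gets pulled at an angle, so the bond feels a vertical load too, and the bead may rotate. The linkage could contribute to an asymmetry, and a fragment needn't behave like whole dynein. Would that mislead you? It could in a claim about the intact motor, but the routine will pull these same beads in the same buffer on the same instrument. Whatever the geometry contributes here, it will contribute there.

Could something produce a false directional difference? Unequal loading is the obvious candidate, but the plateaus are 2 pN both ways and each bead is calibrated. Polarity marking tells you which end you're pulling toward, and an occasional mismarked microtubule would tend to shrink a real difference. Nonspecific sticking could masquerade as attachment, but the protein-free beads will show how much of that there is.

That leaves chance, or one odd batch of protein. For roughly exponential lifetimes, 300 independent events per direction would give a standard error of about 8% on the ratio of mean times. Repeated events on one bead make that somewhat optimistic, but you have three preparations and will act only on a reproducible difference, so one peculiar bead or batch wouldn't carry the decision.

So yes, the measurement can support the choice, because it measures the very release time the routine depends on. Go ahead as planned, and adopt the minus-end stroke if it is reproducibly faster.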